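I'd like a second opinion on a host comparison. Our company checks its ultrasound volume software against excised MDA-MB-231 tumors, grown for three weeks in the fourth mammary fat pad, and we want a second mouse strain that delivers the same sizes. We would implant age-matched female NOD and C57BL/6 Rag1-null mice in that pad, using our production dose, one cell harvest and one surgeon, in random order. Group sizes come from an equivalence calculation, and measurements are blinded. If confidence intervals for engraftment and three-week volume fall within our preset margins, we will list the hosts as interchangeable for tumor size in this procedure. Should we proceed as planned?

What could make these hosts differ? I read both as Rag1-null, so neither has mature T or B cells. But the graft also signals to its host. Human CD47 engages the NOD form of SIRPα well and restrains macrophages. It does so poorly in C57BL/6, which also has stronger natural killer activity. Engraftment or growth could therefore be lower there. Does that undermine the plan? No. Those are the two endpoints being tested, so a meaningful gap would block the listing.

Could equal sizes hide different tumors? Yes. These cells recruit myeloid cells and remodel the fat pad, and each strain may respond differently. That would matter for a claim about immunity or drug response. Your claim covers only size, and the software is checked against the excised tumor itself.

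What changes with time? Growth curves could separate later, and larger tumors often become necrotic. Your listing is limited to three weeks at one dose, so it promises nothing there. Would NOD diabetes interfere? It requires lymphocytes that these mice lack. Thymic lymphoma is mainly a concern in older animals, so I consider it minor in a short experiment.

Could handling create a false match? Cells can clump and lose viability while waiting for injection. Random order spreads that across both strains. One harvest, one surgeon and blinded measurements remove the other obvious biases. Noisy data would widen the intervals and make equivalence harder to declare.

I cannot promise that the strains will match, but I am confident that this design tests the claim you intend to make. Proceed as planned.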